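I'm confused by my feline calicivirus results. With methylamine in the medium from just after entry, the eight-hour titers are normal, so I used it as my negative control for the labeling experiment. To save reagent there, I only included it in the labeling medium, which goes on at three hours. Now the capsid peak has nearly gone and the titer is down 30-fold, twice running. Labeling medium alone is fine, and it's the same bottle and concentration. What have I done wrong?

Probably nothing in your handling. Your original test showed only that final yield is normal with methylamine present from early on, and the labeling experiment changed both the timing and the medium.

- My best bet is timing. A weak base tolerated from early in infection can sharply cut titer and capsids when first added during exponential growth, which probably includes your three hours. Cells may adapt to long exposure, or the abrupt pH shift may itself do damage. The mechanism is unsettled, and you'll need to confirm this for your virus.
- Next is starvation, if your labeling medium lacks methionine and has little serum. Starved cells recycle amino acids through lysosomes, which methylamine inhibits, so the combination could stall translation. Restore 5 to 10% of the normal methionine and cysteine, or shorten the labeling.
- The labeling medium may be more alkaline, which drives more methylamine into cells. Measure its pH with drug added after incubation, and buffer to match your usual medium with 20 mM HEPES.

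You can separate these without label. At three hours, switch infected wells to complete medium, labeling medium, labeling medium with amino acids restored, or pH-matched labeling medium, each with and without methylamine. Include continuously treated wells, and titrate at eight hours. A drop in complete medium points to timing, while rescue implicates the medium. Check your existing samples too, since reduced host labeling would indicate general translation failure.

If it is timing, map the window with hourly additions, and repeat with bafilomycin A1 before attributing it to pH.

For the next labeling, use drug-free infected cells as your negative control, since methylamine may not be inert here. For treated samples, keep the drug schedule fixed in complete medium and use a 30-minute pulse at around four to five hours.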